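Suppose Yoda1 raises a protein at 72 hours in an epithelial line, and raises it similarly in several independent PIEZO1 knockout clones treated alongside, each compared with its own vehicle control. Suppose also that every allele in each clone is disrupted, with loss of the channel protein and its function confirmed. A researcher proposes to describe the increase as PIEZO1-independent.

When would that description be premature?

It would be premature with only siRNA or a pool, where working channels may remain. Pooled MDA-MB-468 knockouts, for example, lose Yoda1's calcium response while late vimentin and E-cadherin changes only partly reverse, leaving an unassigned remainder.

What settles this case?

Late effects often disappear with PIEZO1, and labs' findings vary, so the endpoint needs checking in one's own cells. Here it is checked directly, in several validated nulls with no functional channel.

What should the researcher write?

The researcher should call this increase PIEZO1-independent, as proposed.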